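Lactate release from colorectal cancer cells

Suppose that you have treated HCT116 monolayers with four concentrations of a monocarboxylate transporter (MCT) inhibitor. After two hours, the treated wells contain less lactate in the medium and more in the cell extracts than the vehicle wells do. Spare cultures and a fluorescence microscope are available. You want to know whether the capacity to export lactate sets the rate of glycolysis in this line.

Compare sustained lactate output with directly measured permeability, P, and track intracellular pH (pHi) throughout. Efflux obeys

J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out).

When P falls, accumulating lactate can restore efflux, so a two-hour reading may exaggerate inhibition. Acidification by the drug or the medium also slows glycolysis directly. In sensitive cells, a 0.1-unit fall from pHi 7.2 costs about a fifth of flux.

First, measure pHi at each dose with calibrated cSNARF1, and favour doses that leave it unchanged.

Second, equilibrate dye-loaded cells with 30 mM lactate for about five minutes, then switch to lactate-free solution, with drug in both. Switch quickly, or you will underestimate P. Multiply the initial rate of pHi rise by intrinsic buffering capacity, obtained separately by stepwise ammonium removal. Divide this efflux by [H⁺]in[lactate]in to obtain P, taking internal lactate as 30 mM × 10^(pHi − loading solution pH). Repeat after long treatments, which can induce another MCT isoform.

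Third, sample output from early times to about 16 hours, and compare slopes after any lag. Match cell density, volume, starting pH and buffering. Buffer strongly and record medium pH.

Fourth, confirm build-up. Washing loses lactate, so use protein lactylation as an indirect marker, validated with lactate-supplemented and galactose-fed cells. Also test whether added L-lactate slows glycolysis.

Finally, plot relative flux against relative P. A flat relation indicates compensation, while a proportional decline at constant pHi supports export limitation. If pHi fell, vary medium pH without drug to build a flux–pHi curve, and see whether it explains the loss.

The evidence covers few lines and differs between laboratories, so check your own. Pancreatic cancer lines can largely compensate, but output can stay lower in breast cancer and osteosarcoma lines, and lactate itself slows mouse T-cell glycolysis. Compensation may fail near total blockade, and preserved flux does not guarantee preserved growth.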